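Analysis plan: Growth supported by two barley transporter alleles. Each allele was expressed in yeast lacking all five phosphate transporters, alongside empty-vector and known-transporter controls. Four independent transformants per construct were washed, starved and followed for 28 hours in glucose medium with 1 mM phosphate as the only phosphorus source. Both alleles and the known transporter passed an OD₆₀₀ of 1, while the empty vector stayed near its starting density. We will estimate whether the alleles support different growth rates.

Suitability of the data. Phosphate-only medium can mislead when a transporter is too weak to meet the cell's entire phosphorus requirement, so that an active protein looks like the empty vector. That situation calls for parallel tests with 1 mM glycerol-3-phosphate to sustain basal growth. Both barley alleles clearly support growth unaided, so we will analyze the existing curves without adding a supplemented arm.

Primary analysis. We will subtract the medium blank and fit the natural logarithm of OD₆₀₀ against time over each culture's exponential phase. The slope is the specific growth rate, and ln(2) divided by that slope is the doubling time. Each transformant will count as one replicate. We will report the difference between the allele means with a Welch 95% confidence interval and plot both controls alongside them.

Interpretation. Conclusions will apply to yeast growth at 1 mM phosphate. A difference could reflect protein abundance or targeting as well as transport activity. Kinetic claims would require radiolabeled phosphate uptake, and claims about function in barley would require plant experiments.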